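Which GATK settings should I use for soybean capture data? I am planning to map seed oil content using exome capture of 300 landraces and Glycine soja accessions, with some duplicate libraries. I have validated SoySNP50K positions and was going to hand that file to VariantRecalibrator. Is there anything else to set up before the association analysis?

Check those positions in your raw joint calls first, because success on a chip does not guarantee a good call from captured reads. Exclude markers with QD < 2, FS > 60, MQ < 40 or SOR > 3, and make sure enough remain within your targets to fit a model. Supply them with `training=true,truth=true,prior=13.0`, which means about 95%. Run ApplyVQSR on the raw SNPs at sensitivity 99.9.

This recipe comes from tomato, where, within one chromosome region at least, it matches a hard-filtered benchmark better on contested SNPs than uncleaned training or hard filters alone. Whether that carries over to soybean capture is an open question, so check before committing.

Make a second run with the untouched markers, changing nothing else. Compare duplicate concordance at SNPs passing only there with that at shared SNPs of comparable allele frequency and missingness. Lots of equally concordant extras deserve validation of a few, especially from G. soja, and inclusion if they hold up. If you get only a handful, or they are noisier, map oil content with the cleaned run.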